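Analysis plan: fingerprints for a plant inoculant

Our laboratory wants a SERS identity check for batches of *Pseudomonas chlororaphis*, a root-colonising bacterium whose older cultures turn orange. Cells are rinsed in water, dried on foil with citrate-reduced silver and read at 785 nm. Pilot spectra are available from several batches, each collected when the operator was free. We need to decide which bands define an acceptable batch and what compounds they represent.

Harvest stage will be standardised before any acceptance bands are chosen. Rinsing removes spent medium, but drying with silver appears to free compounds still held by the cells. A normally secreted phenazine could therefore dominate one harvest and be absent from another, causing a sound batch to fail a purine-based check. Orange colour will not be used to predict this, since cell contents and broth accumulation can follow different schedules.

This concern rests on limited evidence for pyocyanin in *P. aeruginosa*, where the pigment can dominate in late exponential phase yet contribute little in coloured stationary cultures. Our organism makes other phenazines and may behave differently, so we will test it directly.

1. Cultures will start at OD 0.15. A growth curve will locate early exponential, late exponential and stationary phase, and we will sample all three.
2. Every harvest will be adjusted to OD 0.3 and plated to confirm cell numbers. Loading can alter which compounds occupy the silver, and rescaling spectra cannot repair that.
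3. Cells from 1 mL will receive three water washes and 80 µL of colloid. Drops of 10 µL will dry on foil for 90–180 minutes.
4. We will average many positions on each ring, with triplicate preparations on three separate days.
5. Full patterns will be compared with phenazine-1-carboxylic acid, other phenazines known from this strain, and guanine, adenine and uracil, all on our colloid. Nucleobase markers are expected near 663, 735 and 799 cm⁻¹.
6. Controls will comprise bare colloid, sterile medium, filtered final rinse and supernatant from cells mixed with colloid but kept wet. Bands in the rinse will suggest carry-over, whereas bands confined to dried cells will support release on drying.

The specification will use the stage that reproducibly gives identifiable bands. If growth phase makes little difference, we will allow a wider harvest window. Changing the medium or inoculum will require a new series.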